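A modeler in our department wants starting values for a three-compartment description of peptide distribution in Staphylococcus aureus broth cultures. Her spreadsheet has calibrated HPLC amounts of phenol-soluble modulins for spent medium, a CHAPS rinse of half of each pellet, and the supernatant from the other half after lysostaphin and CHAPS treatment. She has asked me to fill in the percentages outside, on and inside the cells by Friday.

The tempting formula is inside = lysate − rinse. It requires the lysate to retain everything the rinse recovers, and that assumption fails. Breaking the cells before CHAPS extraction lowers PSM recovery, perhaps through binding to cell proteins or lipids that are then cleared away. The subtraction could go negative even with peptide present inside, and a positive answer would be no more trustworthy.

I can supply two measured pools. After confirming on a gel that the rinse has fewer bands than an equal cell load of lysate, I will divide each injected mass by culture volume × fraction carried forward × fraction injected, remembering the halved pellet. Then surface share = rinse / (rinse + medium), labeled as a share of recovered PSM. The intracellular column will say "not determined," because zero would be an unsupported claim.

The size of the loss is poorly established. To examine it here, I would spike intact and lysed portions before centrifugation and calculate (spiked − unspiked) / amount added. For Friday, I will recommend a two-compartment model.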